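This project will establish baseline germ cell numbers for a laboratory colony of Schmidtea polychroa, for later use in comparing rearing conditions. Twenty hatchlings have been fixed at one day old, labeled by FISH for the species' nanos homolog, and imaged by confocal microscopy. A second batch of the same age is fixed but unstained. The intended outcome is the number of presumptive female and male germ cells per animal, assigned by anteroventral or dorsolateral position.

We will validate cell identity before accepting the nanos totals. In newly hatched sexual S. mediterranea, over half of anteroventral nanos cells lack piwi-1 and are probably somatic, so female counts more than double while male counts are unaffected. That evidence is limited and may not extend to S. polychroa. We will therefore borrow no numerical correction.

The reserve batch will receive DAPI and separately detected probes for the nanos and piwi-1 homologs. A germ cell will be defined as one nucleus enclosed by both signals within an optical section, with channels assessed independently and eyes excluded. Cells expressing only nanos will be recorded separately. We will not require klf4l, because it misses nearly half of female hatchling germ cells in the related species.

Negative piwi-1 calls will be accepted only where neoblasts at equal depth stain clearly. Widespread negatives among dorsolateral nanos cells will prompt a check of detection.

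The primary outcome will be double-positive cells per animal in each region. Earlier counts will be multiplied by the measured regional coexpression fraction and presented as estimates, with intervals obtained by resampling animals.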